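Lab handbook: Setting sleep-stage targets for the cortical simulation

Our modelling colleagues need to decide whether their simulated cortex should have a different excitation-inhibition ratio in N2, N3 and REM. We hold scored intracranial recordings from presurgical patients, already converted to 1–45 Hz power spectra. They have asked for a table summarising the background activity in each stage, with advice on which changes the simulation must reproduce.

1. Fit each spectrum with peaks plus log10 P(f) = b − log10(k + f^χ). This separates the position of the bend from the steepness beyond it.
2. Make knee frequency, k^(1/χ), the primary target, because it carries the stage effect. It should be markedly lower in N3, while χ stays about the same in all three stages.
3. Refit with k = 0 and tabulate that exponent separately. It usually ranks N3 above N2 above REM, since an earlier bend leaves more of the band falling. Lines over 30–45 Hz often put REM first instead. Neither ranking should be imposed on χ.
4. Flag knees outside 1–45 Hz, because poorly constrained values make bad targets.
5. Test within-patient differences in χ against an equivalence margin chosen beforehand. Its stability rests on limited evidence and needs confirming in our recordings.
6. If the line steepens while the knee drops and χ holds, ask the modellers to reproduce a knee shift. That pattern alone does not justify changing the excitation-inhibition ratio.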